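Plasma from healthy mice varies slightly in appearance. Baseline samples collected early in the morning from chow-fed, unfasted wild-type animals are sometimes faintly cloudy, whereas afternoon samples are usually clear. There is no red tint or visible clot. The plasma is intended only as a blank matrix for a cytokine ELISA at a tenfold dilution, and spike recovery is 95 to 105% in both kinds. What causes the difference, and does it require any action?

The cloudiness is almost certainly mild postprandial lipemia, and it requires no action. Mice eat mostly during the dark phase, so early morning plasma still carries chylomicrons and other triglyceride-rich particles that scatter light. By afternoon, these have largely cleared. Spike recovery of 95 to 105% in both kinds shows that the lipid is not interfering at your tenfold dilution.

For a consistent blank matrix, pool the samples, mix gently and freeze single-use aliquots at minus 80 °C. There is no need to fast the animals or clarify the plasma.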